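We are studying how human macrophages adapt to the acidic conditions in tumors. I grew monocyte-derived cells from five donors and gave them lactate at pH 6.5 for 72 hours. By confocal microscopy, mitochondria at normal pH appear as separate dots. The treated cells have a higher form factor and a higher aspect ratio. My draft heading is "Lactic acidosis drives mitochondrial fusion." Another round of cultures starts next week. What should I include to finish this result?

Reserve cells for transmission electron microscopy and measure mitochondrial size, because that could reverse your heading. Fix them at 72 hours, alongside the confocal samples. Trace about 100–150 mitochondria in each condition, spread over your donors, and take each one's maximum Feret diameter, meaning its widest edge-to-edge extent. Plot the full distributions and each donor's mean, as thin sections pass through mitochondria in all orientations.

You need this because your controls are dots. Form factor, perimeter²/(4π × area), falls when tubules fragment, but a dot is already close to the lowest possible value. Adding a touching bud just a quarter as wide takes an ideal circle from 1 to about 1.5. Aspect ratio also increases, so its agreement adds no proof of fusion.

While the cultures grow, check that your existing controls really score near 1. Revisit the original images and classify high-scoring objects as smooth tubes, budded bodies, dumbbells or aggregates. Remember that constrictions and gaps below about 200–250 nm may be invisible.

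When the sizes arrive, combine them with shape. Longer profiles and continuous tubes would support elongation. Smaller profiles would mean your increased form factor more likely accompanies fragmentation.

Set aside extra wells for membrane potential, autophagic flux and either citrate synthase activity or mitochondrial DNA copy number. Search the electron micrographs for mitochondria enclosed in autophagic vacuoles. Finding these along with depolarization, increased flux and reduced mass would strengthen a case for fragmentation linked to mitophagy.

Change the heading to "Lactic acidosis reduces mitochondrial circularity" for now, and use "consistent with fragmentation" if the profiles prove smaller. Support for that reading in acidotic macrophages is still modest, with budding inferred from still images. You would need time-lapse imaging to watch it happen or to claim altered fission or fusion rates.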